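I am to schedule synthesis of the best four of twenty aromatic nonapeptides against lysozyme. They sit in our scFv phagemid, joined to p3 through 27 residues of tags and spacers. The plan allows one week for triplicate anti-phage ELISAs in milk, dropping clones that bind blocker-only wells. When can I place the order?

The date depends on a shortlist in which tagged fusions speak for free peptides. Appendages can change what a molecule touches. A bulky tag on the adenosine A2A receptor's tail weakens signalling, probably by obstructing a partner, although antagonist binding looks normal.

My error would be added binding. For reasons unknown, a hydrophobic peptide and a long linker can together stick to blocked wells while control clones stay clean. The evidence is slim, but I could lose my best candidate.

So I will book cloning time first, using inverse PCR to replace the tags and amber codon with three alanines. Each high-background peptide gets retested in both formats, at matched virion dilutions, on lysozyme and milk alone, beside both empty vectors. Any that sheds its background and still binds lysozyme rejoins the ranking before I order.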